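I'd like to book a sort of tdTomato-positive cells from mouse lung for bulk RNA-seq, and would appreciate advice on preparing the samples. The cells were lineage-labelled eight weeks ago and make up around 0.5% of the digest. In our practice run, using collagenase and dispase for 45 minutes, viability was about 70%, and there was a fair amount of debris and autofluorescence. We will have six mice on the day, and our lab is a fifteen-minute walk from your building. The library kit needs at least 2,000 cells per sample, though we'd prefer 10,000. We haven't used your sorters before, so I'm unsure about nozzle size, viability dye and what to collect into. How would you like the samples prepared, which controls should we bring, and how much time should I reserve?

Please reserve four hours, allowing 30 minutes for setup and 25 to 30 per mouse. I'd use the 100 µm nozzle at about 20 psi, in purity mode. At 0.5%, 10,000 cells means running roughly 4 million cells after losses, so bring at least 5 million per mouse.

Perfuse the lungs, add DNase I at about 0.1 mg/ml to the digest and triturate gently. Lyse red cells briefly, wash, and resuspend at 5 to 10 million per ml in calcium-free PBS with 2% FBS and 1 mM EDTA. Walk them over on ice, and filter through 35 to 40 µm mesh just before sorting. Your 70% viability is workable, though a 30-minute digest may improve it. If your cells aren't haematopoietic, CD45 bead depletion shortens the sort and removes autofluorescent macrophages.

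Use DAPI for viability, since propidium iodide overlaps tdTomato. Bring tdTomato-negative lung, ideally from a Cre-negative reporter littermate, with and without DAPI, plus labelled lung without DAPI and single stains for any antibodies. Plotting tdTomato against an empty green channel separates out autofluorescence.

Collect into low-bind tubes containing 350 µl RLT Plus with β-mercaptoethanol, or 750 µl TRIzol LS, then mix and freeze on dry ice. Ten thousand cells add about 30 to 40 µl, so kits using direct lysis need collection into buffer and pelleting instead.

Alternate experimental groups in the running order, and book a one-mouse pilot to check yield and RNA quality.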